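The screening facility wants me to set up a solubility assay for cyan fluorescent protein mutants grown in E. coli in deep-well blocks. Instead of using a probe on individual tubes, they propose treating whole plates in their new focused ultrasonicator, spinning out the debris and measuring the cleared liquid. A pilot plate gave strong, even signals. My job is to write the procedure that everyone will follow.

A plate instrument still sonicates, so it could break glowing aggregates into particles that stay suspended and pass as soluble. I'll specify mild detergent instead, with 4 mL of B-PER per gram of cells, 15 minutes of rocking and no ultrasound. Lysates will go into tubes for 10 minutes above 20,000 × g. We'll report extracted fluorescence over extracted plus pelleted fluorescence, after matching volumes and subtracting blanks. Reports from elsewhere are informal and inconsistent, so I'll check by putting the same cultures through both treatments, with mEGFP wells showing whether lysis is complete.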